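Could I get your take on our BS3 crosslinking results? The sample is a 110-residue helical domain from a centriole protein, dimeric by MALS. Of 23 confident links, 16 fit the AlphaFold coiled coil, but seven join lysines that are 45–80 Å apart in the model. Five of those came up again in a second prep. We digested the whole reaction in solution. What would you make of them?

I'd suspect links between dimers first, since digesting the whole reaction includes any crosslinked oligomers. BS3 spans about 30 Å between alpha carbons, so the five repeats need explaining.

1. Dimers may collide or assemble further. Repeat at five- to tenfold lower protein concentration with less BS3, then digest the monomer, dimer and higher gel bands separately. Links confined to higher bands support this.
2. The model's orientation or register may be wrong. If the links persist only in the dimer band, try antiparallel and shifted models. Similar sums of linked residue numbers suggest antiparallel packing, which you can check today.
3. The chain may fold back, in which case links within it should also appear in the monomer band. Two paired hairpins have the same mass as an extended dimer, and AlphaFold can miss them.

If it remains ambiguous, measure length and cross-sectional radius by SEC-SAXS. Expect roughly 165 Å and 8–9 Å for a fully extended dimer, or half that length and 10–14 Å for a folded four-helix bundle.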